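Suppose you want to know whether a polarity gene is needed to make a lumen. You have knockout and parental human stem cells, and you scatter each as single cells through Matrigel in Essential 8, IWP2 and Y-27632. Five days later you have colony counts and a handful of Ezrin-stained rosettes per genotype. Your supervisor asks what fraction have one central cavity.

Before scoring cavities, ask how many founders you lost. Essential 8 has no albumin, and lone cells in gel often die in it even with ROCK inhibitor. You may be judging the gene from a few unrepresentative survivors. Reseed both genotypes with 10 µM Y-27632 and, for the first day, 1% serum albumin, keeping your IWP2. Expect survival resembling what 10% CloneR provides. Not every lab sees this gain, so confirm it against dishes without albumin in both lines. Then count the fraction of rosettes with a single lumen.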